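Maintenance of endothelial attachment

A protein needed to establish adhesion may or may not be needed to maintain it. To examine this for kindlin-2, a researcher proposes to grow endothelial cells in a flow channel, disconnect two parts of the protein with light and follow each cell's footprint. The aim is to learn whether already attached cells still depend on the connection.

The choice of switch can determine the answer. In fibroblast talin, photocleavable PhoCl inserts make an essential linkage appear unnecessary, since cells remain spread despite intense violet illumination. The reversible AsLOV2-Zdk2 pair often brings collapse within tens of seconds under dim blue pulses. Its V416L variant is therefore the starting choice, although holding in darkness and release in light must be checked for kindlin-2.

At a site that accepts insertions, divide the protein into N-terminal fragment–mCherry–AsLOV2(V416L) and Zdk2–YPet–C-terminal fragment. Null cells kept dark should regain function with both chains and with neither singly. Observe them at 514 and 561 nm, avoiding the unbinding caused by 488 nm.

Apply recurring 458 nm pulses, initially about 3.2 mW/cm² with four scan iterations, at a dose that leaves an identically treated light-insensitive AsLOV2 control undisturbed. Compare footprints and both labels with baseline and unlit areas. Diverging labels indicate release, whereas coincident labels are inconclusive.

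Some linkages reveal their importance only under load. Reserve the word "dispensable" for a connection whose confirmed release leaves cells attached and spread under flow.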